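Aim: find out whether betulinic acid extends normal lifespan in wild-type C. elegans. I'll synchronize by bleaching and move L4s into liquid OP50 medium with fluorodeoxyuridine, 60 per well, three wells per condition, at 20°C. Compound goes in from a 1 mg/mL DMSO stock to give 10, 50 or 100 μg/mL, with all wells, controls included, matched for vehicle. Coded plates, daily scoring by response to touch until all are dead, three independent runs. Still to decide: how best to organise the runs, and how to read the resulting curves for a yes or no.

Let's follow the compound out of the stock tube. At 1 mg/mL, reaching 10, 50 and 100 μg/mL takes 1%, 5% and 10% DMSO. Matching the vehicle then puts every well at 10%. A few tenths of a percent would have little effect on lifespan, and matching would handle it. At 10%, about 1.4 M, we expect serious toxicity and early death throughout. Any separation between curves would reflect survival under solvent poisoning.

Next the compound meets water. Betulinic acid is very poorly soluble, and 100 μg/mL is about 220 μM, so much of it may precipitate or stick to bacteria and plastic. Worms will eat some, but our three nominal doses could deliver similar exposures. This matters most for interpreting a flat or negative result.

As written, then, we cannot answer the question about normal lifespan. We should make a stock near 20 mg/mL, confirm that it dissolves, and match all wells at 0.5% DMSO. Better still, we can cap the dose at 50 μg/mL and use 0.25%. We add a solvent-free control, check for crystals, and renew food and compound on a fixed schedule.

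Each independent run should contain every condition, with well positions randomized. We compare Kaplan–Meier curves against vehicle, stratifying by run and allowing for well clustering and multiple doses. Provided vehicle worms live about as long as solvent-free ones, roughly two to three weeks, a reproducible rightward shift means yes. Overlapping curves with a tight confidence interval mean no at the exposure achieved.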